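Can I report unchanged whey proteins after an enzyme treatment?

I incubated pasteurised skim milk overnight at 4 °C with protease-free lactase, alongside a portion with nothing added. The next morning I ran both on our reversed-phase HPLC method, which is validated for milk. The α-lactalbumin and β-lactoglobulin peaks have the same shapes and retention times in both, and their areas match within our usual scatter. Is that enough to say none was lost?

Best answer: Check first whether your enzyme joins proteins together. Transglutaminase does, and its products probably run underneath the whey peaks, so milk treated with it needs a gel before steady areas can be believed.

You used lactase, which splits lactose and creates no such protein products. Your ordinary comparison therefore holds. Divide each treated area by its control area, allowing for any dilution, and quote the ratio with your repeatability. You can report that neither protein showed a measurable loss.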